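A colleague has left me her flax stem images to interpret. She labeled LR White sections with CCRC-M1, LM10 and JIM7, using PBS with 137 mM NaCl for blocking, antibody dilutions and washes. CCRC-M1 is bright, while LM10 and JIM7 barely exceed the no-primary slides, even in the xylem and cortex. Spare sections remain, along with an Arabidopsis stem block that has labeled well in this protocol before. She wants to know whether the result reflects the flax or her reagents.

These images arise when a primary antibody binds an exposed wall epitope, stays through the washes and is detected by a fluorescent secondary. CCRC-M1 is a mouse antibody, whereas LM10 and JIM7 are rat antibodies, so the two weak signals share a detection reagent.

I would suspect the buffer if she had used the 500 mM NaCl common in CCRC protocols. LM and JIM antibodies can bind inconsistently there, which imitates a bad secondary and calls for 100 mM washes and secondary diluent. But her PBS contained 137 mM throughout, an ordinary concentration for these antibodies. I will keep it and troubleshoot in the usual order.

First, I will confirm that the secondary she used was anti-rat, that it recognizes the classes of both primaries, and that the microscope filters suit its dye. I will also look at its dilution and storage history. One faulty shared reagent is likelier than two primaries failing together.

Second, I will label the Arabidopsis reference and adjacent flax sections with each rat primary, detecting with either her secondary or one known to work. Each secondary gets a no-primary control. Incubation times, primary lots and exposure will stay fixed.

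Third, I will read the reference tissue. If only the trusted secondary lights it up, I will replace hers and repeat the flax labeling. If neither does, I will try fresh primary aliquots and verify their dilutions. If both tissues now label with her secondary, a handling error in the original run is likely.

Finally, if the reference is bright and the flax remains weak, I will conclude that these sections offer few accessible epitopes. Masking or altered substitution or esterification could account for that, so I would not yet claim a shortage of polymer. For now, I will tell her that the anti-rat secondary is the leading suspect.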